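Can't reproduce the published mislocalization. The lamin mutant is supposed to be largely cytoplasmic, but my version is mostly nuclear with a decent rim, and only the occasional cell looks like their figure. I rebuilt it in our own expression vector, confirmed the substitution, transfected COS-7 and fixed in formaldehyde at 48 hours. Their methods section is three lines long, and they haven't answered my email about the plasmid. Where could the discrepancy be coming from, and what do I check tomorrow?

My best bet is expression level, perhaps combined with a figure showing their most striking cells, followed closely by a difference at the protein's C terminus. Your occasional matching cell suggests you have the same phenotype at a lower frequency.

1. Their vector may express more. COS-7 cells amplify plasmids carrying an SV40 origin, so backbones can differ greatly, and excess lamin can accumulate in the cytoplasm. Check your map, and try half, one and two times your usual DNA amount.

2. The proteins may differ beyond the substitution. Compare species, isoform, residue numbering and tag, since a bulky tag can alter assembly. Check whether theirs lacks a working CaaX motif through mutation, truncation or a C-terminal tag. In a B-type lamin, the farnesyl anchor added there can hold a defective mutant at the rim when it would otherwise be largely cytoplasmic. Sequence the whole plasmid, and match their design if it differs.

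3. The timing may differ. A slowly imported mutant can look cytoplasmic early and reach the rim later, so compare 16, 24 and 48 hours.

4. You may be detecting different pools. A lamin antibody also shows the endogenous rim, so use the tag if you have one. Permeabilising before or during fixation can wash out soluble protein. Compare 4% formaldehyde for 15 minutes followed by 0.2% Triton with cold methanol, and look at live cells if the tag is fluorescent.

Tomorrow, start with your existing slides. Image about 100 transfected cells at fixed, unsaturated settings and plot the cytoplasmic to nuclear ratio against total intensity, alongside wild type if you have it. If only the brightest cells resemble theirs, expression is the likely answer, and if equally bright wild type does the same, it is an overexpression effect. Check the DNA stain too, because B-type lamins and farnesylated mutants can linger in the cytoplasm just after mitosis. Then send off the plasmid and set up the dose and time series. If yours is B-type with intact CaaX, order primers to change that cysteine to serine in both mutant and wild type. Not every mutant is masked, but if only the mutant turns cytoplasmic, the anchor was probably compensating.

If nothing shifts it, look for their plasmid at Addgene, and try the first author or their thesis for details. A mostly nuclear result across doses and times, with verified sequence and a full-length band on a blot, is one you can trust and report, stating whether CaaX was intact.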